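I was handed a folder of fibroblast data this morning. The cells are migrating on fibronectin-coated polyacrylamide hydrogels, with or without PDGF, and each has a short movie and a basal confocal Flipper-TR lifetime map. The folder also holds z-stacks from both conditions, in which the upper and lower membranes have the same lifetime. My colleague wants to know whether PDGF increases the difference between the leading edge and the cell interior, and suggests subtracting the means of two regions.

Before drawing anything, I should think about what an edge region contains. At the outline, the optical section takes in both lower and upper membrane. On glass, the free upper membrane reads about 0.25 ns higher, which is the likely reason for a 1–2 µm rim that persists even when edges retract or actin is arrested. Silicone shows the offset too. With either substrate, I would fit the slope beyond the rim or compare against a rear region that shares it.

These cells are on hydrogel, though, and the stacks show equal lifetimes above and below in both conditions. Mixing two membranes with the same lifetime cannot raise the mean. I have no reason to throw away the edge, which is the very place my colleague is asking about. The simple subtraction is appropriate, and I will do it as follows.

1. I will locate each leading edge from the movie, because an elongated cell is not necessarily moving along its long axis.
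2. I will outline the cell on the intensity image and draw a band covering the outer 2 µm of the protruding sector.
3. I will place an interior region at a fixed distance behind it, clear of other edges and bright internal vesicles. The same placement rules will apply to both groups.
4. I will confirm that both regions have enough photons and extract their mean lifetimes with identical fitting settings.
5. I will calculate Δτ = τ(edge) − τ(interior) for each cell.
6. I will compare Δτ with and without PDGF, showing individual cells and estimating uncertainty across independent gel preparations.

I will report the result in nanoseconds. Since longer lifetime generally means higher tension in cells, a larger Δτ with PDGF would point to a greater tension difference between edge and interior.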